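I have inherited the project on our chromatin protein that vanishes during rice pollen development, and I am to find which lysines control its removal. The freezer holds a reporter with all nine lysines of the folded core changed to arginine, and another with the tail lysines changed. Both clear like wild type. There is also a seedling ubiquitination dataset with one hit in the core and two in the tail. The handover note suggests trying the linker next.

Before moving on, what does the core construct actually tell me? It excludes the core only if eight additional substitutions cannot undo the effect of a useful one. They can, perhaps by unsettling the fold so that the protein is removed another way. I don't know how often that happens, but growing more lines would only repeat the same construct's bias.

So I will go back to the wild-type sequence and make the three reported sites as singles and as one triple. Seedling evidence is good enough for choosing candidates, and the triple puts just one change in the core.

I also need brightness relative to wild type before clearance starts, including for the old constructs. A dim core mutant would make its negative result especially weak, though a bright one could still hide a site.

I'll use inducible expression, since a stable variant might abort pollen, and score the fraction of stage-matched cells retaining signal in each independent line. If the triple persists, I'll compare the core single with the tail pair to locate the effect.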